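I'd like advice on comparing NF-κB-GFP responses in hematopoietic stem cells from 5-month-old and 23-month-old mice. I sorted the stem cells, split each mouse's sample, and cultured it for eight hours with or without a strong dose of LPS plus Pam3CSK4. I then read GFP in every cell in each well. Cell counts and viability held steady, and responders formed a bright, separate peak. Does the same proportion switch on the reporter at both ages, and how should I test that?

Subtract each mouse's unstimulated GFP+ percentage from its stimulated percentage, then compare ages with Welch's t-test, treating mice as replicates. Report the difference with its confidence interval, since a nonsignificant result alone does not establish equality.

Reporter percentages can mislead in resting marrow, where faint activity may be missed and activated old stem cells may differentiate out of the marker gate before being counted. You sorted before stimulating and counted every cell afterward, so your bright responders stay in the tally whatever they become. The ordinary percentage answers your question.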